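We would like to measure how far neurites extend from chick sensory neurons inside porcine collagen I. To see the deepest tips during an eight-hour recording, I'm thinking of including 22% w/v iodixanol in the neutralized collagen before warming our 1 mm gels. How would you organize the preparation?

Move the iodixanol to after gelation. Cell-free bovine collagen I stays liquid through half an hour at 37°C with merely 3%, so assume your porcine premix would fail. Covalent crosslinking is an option when iodixanol cannot wait, but yours can.

Warm the gels for 30–60 minutes until firm, then try an isotonic 22% overlay, replaced two or three times. Allow roughly an hour and leave it on for recording. This might affect the fibrils, so tilt soaked and untreated spares across eight hours. Begin measuring once they hold equally well and the neurons remain viable and extend processes.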